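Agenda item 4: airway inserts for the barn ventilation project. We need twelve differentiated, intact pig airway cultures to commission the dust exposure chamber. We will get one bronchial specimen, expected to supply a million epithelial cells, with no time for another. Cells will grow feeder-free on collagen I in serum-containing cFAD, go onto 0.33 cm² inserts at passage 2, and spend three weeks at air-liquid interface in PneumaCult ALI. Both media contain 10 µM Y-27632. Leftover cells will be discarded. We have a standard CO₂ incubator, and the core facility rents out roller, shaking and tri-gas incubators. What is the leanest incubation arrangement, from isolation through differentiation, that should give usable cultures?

With only one specimen, the concern is whether an ordinary incubator could leave the team with sparse, leaky or undifferentiated inserts. Cell shortage is an unlikely cause. Twelve inserts total about 4 cm², so generous seeding at 250,000 cells per cm² takes a million cells. Even if only a fifth of the isolate attaches, three or four doublings cover that with a surplus, a modest demand by passage 2 on collagen with Y-27632.

Oxygen stress is the strongest argument for renting equipment. Reduced oxygen can help preserve basal cells, and good growth without feeders does not prove that they can still differentiate. However, this expansion is short, and early-passage pig airway cells ordinarily form mucociliary epithelium in ambient oxygen. Commissioning a chamber does not require maximal culture lifespan. After airlift, low oxygen could work against ciliation. Rolling and shaking offer nothing useful to adherent cells under shallow medium or exposed directly to air.

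A poor epithelium could also arise from the culture conditions. Serum can favour squamous differentiation, but the switch to PneumaCult ALI addresses that. Continued Y-27632 could affect junction maturation, although its presence alone is no reason to predict failure. Airlifting an incomplete sheet is the more concrete risk, because gaps let medium flood the surface. Three weeks is reasonable for differentiation, but seeding exactly twelve inserts while discarding cells would let a single leak defeat the objective.

Use the standard humidified incubator, static at 37 °C and 5% CO₂, from isolation through differentiation, and rent nothing. Seed four spare inserts from the cells otherwise discarded, and airlift only when the sheets are fully confluent. I am fairly confident this will give twelve usable cultures, although the quality of a single specimen cannot be guaranteed.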